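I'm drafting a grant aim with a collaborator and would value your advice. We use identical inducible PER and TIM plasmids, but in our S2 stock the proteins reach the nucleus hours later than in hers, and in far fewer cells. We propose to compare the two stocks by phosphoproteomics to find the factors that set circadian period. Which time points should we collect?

Before choosing time points, check whether the stocks simply differ in import capacity. PER/TIM entry needs importin α1, whose supply seems to vary among sublines without limiting period in flies. Your screen could end up explaining a culture quirk.

The evidence for that variation is slim, so blot both stocks and repeat each time course with full-length importin α1 or empty vector. If importin closes the gap, rewrite the aim around transport. If a difference persists, sample around entry onset in supplemented cells and validate candidates in pacemaker neurons.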